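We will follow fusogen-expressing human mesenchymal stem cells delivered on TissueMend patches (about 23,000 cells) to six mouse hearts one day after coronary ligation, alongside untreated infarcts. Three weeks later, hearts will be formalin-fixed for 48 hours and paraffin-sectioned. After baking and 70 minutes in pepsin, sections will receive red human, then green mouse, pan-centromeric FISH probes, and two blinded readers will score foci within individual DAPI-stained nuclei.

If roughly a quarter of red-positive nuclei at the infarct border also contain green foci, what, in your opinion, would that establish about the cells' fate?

Let's draw one nucleus holding red and green foci, and ask how we could get it without fusion.

First, the human probe might bind mouse DNA, or scar and patch material might fluoresce. But human and mouse centromeric repeats differ greatly, and autofluorescence tends to be diffuse or visible in several channels at once. To explain a quarter of our red nuclei, it would have to mimic discrete intranuclear spots repeatedly. That is unlikely, and our untreated infarcts test both cross-binding and injury background. They lack the patch, but its collagen lies outside nuclei.

Second, we might see a human nucleus overlapping a mouse one, particularly after pepsin has blurred cell boundaries. That could add a few cases, but scoring individual nuclei makes a quarter unlikely. Focusing through the section should show intermingled foci within one outline.

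So, with clean untreated hearts, we would have good evidence that delivered cells fused with mouse cells and that their chromosomes came to share a nucleus. The quarter describes human-positive nuclei remaining at the border at three weeks. It isn't the fraction of the 23,000 cells that fused, and it misses fused cells whose nuclei stayed separate. We would need lineage markers to identify the partners as cardiomyocytes.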